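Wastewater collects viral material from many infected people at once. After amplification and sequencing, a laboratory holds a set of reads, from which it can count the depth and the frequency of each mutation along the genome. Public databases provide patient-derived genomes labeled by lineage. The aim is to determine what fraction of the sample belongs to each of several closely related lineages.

Let genome h have proportion p(h), and let a(h,i) be one if it carries mutation i and zero otherwise. The expected frequency is then q(i) = Σ p(h)a(h,i), summed over genomes.

Collapsing this to one barcode per lineage assumes that all members share their root's mutations and no others. When some also carry a neighbor's mutation, the fit can transfer their abundance to that neighbor. Greater depth only sharpens the wrong answer, and resampling retains the assumption.

We must therefore keep individual haplotypes as the unknowns. Given observed frequencies f and depth-based weights w, minimize Σ w(i)|f(i) − q(i)|, with nonnegative proportions totaling one.

A complete mutation-annotated tree offers too many haplotypes to fit together, so WEPP places reads by parsimony, selects up to 300 well-supported nodes and expands to about 5,000 candidates. It alternates fitting, merging those below 0.5% and adding neighbors within two mutations.

A lineage's abundance is finally the sum of its members' proportions. It follows that lineages containing mutually indistinguishable haplotypes must be pooled, and that accuracy depends on the tree representing what circulates.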